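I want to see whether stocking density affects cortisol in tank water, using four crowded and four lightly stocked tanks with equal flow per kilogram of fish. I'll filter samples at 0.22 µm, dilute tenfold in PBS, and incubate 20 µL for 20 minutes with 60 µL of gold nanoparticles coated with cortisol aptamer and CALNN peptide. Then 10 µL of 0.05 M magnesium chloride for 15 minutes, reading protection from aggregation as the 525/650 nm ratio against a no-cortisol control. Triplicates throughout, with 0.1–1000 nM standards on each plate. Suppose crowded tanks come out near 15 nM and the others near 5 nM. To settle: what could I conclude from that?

Let's imagine the standards and blank looked fine, yet our conclusion was wrong. The step they can't see is what tank water itself does to the particles. Proteins or amino acids could protect the gold, and related steroids could bind the aptamer.

To create our difference, those substances would have to be more concentrated in crowded tanks. But equal flow per kilogram means that ordinary excretion gives roughly equal concentrations in both groups, and source-water salts are shared too. Tenfold dilution and the CALNN coating further limit nonspecific effects. A shared background could distort the numbers, but is unlikely to create their ordering. Extra cortisone could contribute, although it would reflect the same stress response.

We should also check the scale. If these are tank concentrations, we measured 1.5 and 0.5 nM after dilution, within the standards but near their low end. They are high for tank water, especially with brisk exchange, so the absolute values deserve less trust than the comparison.

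Provided the difference holds across tanks, we can conclude that crowding raises the waterborne cortisol signal, most likely through greater release per kilogram rather than simply more fish. Before quoting exact concentrations or a threefold increase, we should check a few extracted samples by LC-MS.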